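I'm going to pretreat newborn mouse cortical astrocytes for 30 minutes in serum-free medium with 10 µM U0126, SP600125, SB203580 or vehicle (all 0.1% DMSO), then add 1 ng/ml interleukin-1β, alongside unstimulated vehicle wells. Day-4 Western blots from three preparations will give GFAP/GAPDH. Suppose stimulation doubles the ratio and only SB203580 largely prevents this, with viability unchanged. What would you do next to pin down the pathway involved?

Your result would point towards p38, so the question is what else could produce it. DMSO might affect GFAP, but it is at 0.1% in every well, including both baselines. Any effect at that dose is probably small, and it cannot explain why only one inhibitor prevents the doubling.

Selectivity matters more. At 10 µM, SB203580 can also inhibit kinases such as RIPK2 and CK1, and it could lower basal GFAP independently of the cytokine. Still, interleukin-1β strongly activates p38, which remains the likeliest explanation.

I would next confirm p38 dependence by titrating SB203580 from about 0.1 to 3 µM and testing an unrelated inhibitor such as BIRB 796 at about 0.1 µM, including inhibitor-only wells. Check target engagement at 15 to 30 minutes using phospho-MK2 or phospho-HSP25, since p38 itself can remain phosphorylated with SB203580 bound. Check phospho-ERK and phospho-c-Jun too, before excluding those pathways. Then knock down p38α (Mapk14), ideally with rescue. If that also prevents the rise, inhibit or deplete MK2 and measure Gfap mRNA over time to locate the downstream step.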